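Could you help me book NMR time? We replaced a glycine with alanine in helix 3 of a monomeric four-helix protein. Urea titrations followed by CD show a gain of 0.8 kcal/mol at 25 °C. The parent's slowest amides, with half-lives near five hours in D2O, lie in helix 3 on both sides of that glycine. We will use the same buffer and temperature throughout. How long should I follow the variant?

CD can overstate a global gain when a modification steadies a labile helix outside the slowest-exchanging core. Your substitution sits among the parent's slowest amides, so it acts on the core itself, and the usual prediction applies.

Expect slowing by exp(ΔΔG/RT) = exp(0.8/0.593), or about fourfold, giving half-lives near 20 hours. Take an initial spectrum, then sample the variant from about 5 to 60 hours and the parent from about 1 to 15 hours. Under EX2 conditions, RT ln(k_parent/k_variant) for those amides should come close to your CD value.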